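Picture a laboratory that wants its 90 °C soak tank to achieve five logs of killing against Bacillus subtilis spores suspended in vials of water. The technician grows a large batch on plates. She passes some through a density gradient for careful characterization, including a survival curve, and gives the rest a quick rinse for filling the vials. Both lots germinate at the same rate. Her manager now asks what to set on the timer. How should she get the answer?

She should measure the kill time on the quickly rinsed spores, because those are what go into the vials. Using the curve already in her notebook is tempting, but purified spores succumb to wet heat sooner, so it would give her too short a soak. Growth on plates makes this difference larger than growth in broth. And please remember that germination, core water and calcium dipicolinate can all hold steady while purification lowers resistance.

Here is how she proceeds. She records how the spores were grown and every wash, sonication, gradient and preheating step. Under the microscope, she looks for debris, aggregates, vegetative cells and germinated spores. She also spins down a suspension at an OD600 of 50 and estimates protein in the liquid at 280 nm. Roughly 0.3–0.8 mg/mL is crude, 0.1–0.2 is repeatedly washed, and less than 0.01 is gradient grade. She cannot convert those readings into minutes.

Since her laboratory uses both grades, she splits at least two separate harvests, keeping counts, refrigeration and preheating alike. She heats them in water at 90 °C, plates samples along the way, and graphs the log10 surviving fraction. Where does it cross minus five? That is her time. Only if the graph is straight throughout may she calculate the tenfold kill time, D, as minus one over the slope and multiply by five.

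The slowest relevant preparation sets the timer, with extra for vial warm-up and variation between batches. She verifies it with that preparation at the tank's coldest position, using enough spores to see five logs, and starts over if the cleanup changes.

Be modest about the explanation. Shielding by debris is plausible but unproven, and preheating may play a part. Few strains have been examined, and the effect is not established at autoclave temperatures. Her own paired curves are the check.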